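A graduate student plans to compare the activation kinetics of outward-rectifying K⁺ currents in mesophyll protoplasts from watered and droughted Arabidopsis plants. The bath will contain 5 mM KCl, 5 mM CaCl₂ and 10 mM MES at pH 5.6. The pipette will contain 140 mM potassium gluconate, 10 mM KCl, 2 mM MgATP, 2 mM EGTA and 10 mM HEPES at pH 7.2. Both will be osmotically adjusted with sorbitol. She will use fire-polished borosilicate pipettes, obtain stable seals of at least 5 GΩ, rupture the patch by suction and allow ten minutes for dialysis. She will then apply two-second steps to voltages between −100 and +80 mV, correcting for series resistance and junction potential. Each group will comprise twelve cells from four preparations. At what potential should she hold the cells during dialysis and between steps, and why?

An activation time course is interpretable only if the channels begin each step in the same closed state. The holding potential must provide that state while passing little current during ten minutes of dialysis. With about 150 mM potassium inside and 5 mM outside, the Nernst equation gives an equilibrium potential near −86 mV, or closer to −80 mV once we allow for ionic activities. Plant outward rectifiers open positive to this value, so they should be almost entirely closed there.

Consider what would happen at a more positive holding level, such as −20 mV. Some channels would probably be open already, adding an instantaneous current and shortening the apparent activation delay. If drought shifted their voltage dependence, the two groups would start from different states. A very negative level has its own costs, since it can open inward rectifiers, admit calcium from the bath and strain the membrane.

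Could the potassium gradient drift and spoil our calculation? Potassium leaving during a pulse might accumulate outside an intact cell, but a protoplast has no wall to confine it, and the pipette replenishes the cytoplasm. The vacuole holds another store, which may differ after drought, yet its slow release should be outweighed by exchange with the pipette. Calcium entry should be small near −80 mV and buffered by EGTA, while a 5 GΩ seal passes only about 16 pA. None of these gives us a reason to move away from the potassium equilibrium potential.

Gluconate moves more slowly than potassium and creates a sizeable junction potential, but she already plans to correct for this. We can therefore be quite confident in the conventional choice, with the time needed for the channels to close again being the least certain quantity.

She should hold both groups at −80 mV, after junction correction, during dialysis and between steps. An interval of about ten seconds, lengthened if a repeated step fails to reproduce the same trace, should return the channels to a common starting state.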